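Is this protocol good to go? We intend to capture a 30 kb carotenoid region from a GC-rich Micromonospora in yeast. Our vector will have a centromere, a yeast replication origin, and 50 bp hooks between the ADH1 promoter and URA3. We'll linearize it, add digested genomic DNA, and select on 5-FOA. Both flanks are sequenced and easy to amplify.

GC-rich inserts may lack sequences that yeast can use as origins, but your vector supplies one.

I'd question having the filter for bad products set the size of the parts that make good ones. A filter only removes things, so if accommodating it weakens the productive reaction, there may be nothing left.

Your hooks share a gap of about 130 bp at most. With Streptomyces DNA, this arrangement can yield no clones, probably because short hooks recombine badly. For Micromonospora that's only a suspicion, but bare plates wouldn't show that your region is unclonable.

Long homology doesn't require giving up 5-FOA. Put 1 kb boundary arms outside the complete promoter–URA3 cassette, in genomic order and orientation, and linearize at a unique site in a short linker between promoter and gene. Reclosure remains lethal, and capture deletes the cassette. To settle whether it matters here, run both vectors with the same DNA and spheroplasts, and count clones that are PCR-positive at both ends and the middle. If the suspicion holds, the long arms should give more.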